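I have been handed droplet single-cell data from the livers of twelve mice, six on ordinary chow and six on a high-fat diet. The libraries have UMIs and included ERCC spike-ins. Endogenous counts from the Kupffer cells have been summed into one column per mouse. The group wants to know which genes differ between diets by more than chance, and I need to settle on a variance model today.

Most people would start with a negative binomial fit in edgeR or DESeq2, using variance = μ + φμ² for mean count μ. Is there any reason for me to avoid that?

I would hesitate if I needed a purely technical baseline for variation among individual droplets. There, a fitted φ can absorb depth differences and biology, and spike-ins can exaggerate the noise. A calculated Poisson baseline may serve better, though reports are mixed and it needs checking against a uniform RNA control.

But each of my columns is a mouse. A diet effect has to stand out against ordinary differences between animals, so biological variation belongs in my null model. Poisson noise alone would give me many false positives.

I will take the standard route. I will filter weakly expressed genes, normalise library sizes, estimate dispersions from endogenous genes with diet in the design, and test the diet coefficient while controlling the false discovery rate. Before sending the results, I will check the dispersion plot and look for outlying animals.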